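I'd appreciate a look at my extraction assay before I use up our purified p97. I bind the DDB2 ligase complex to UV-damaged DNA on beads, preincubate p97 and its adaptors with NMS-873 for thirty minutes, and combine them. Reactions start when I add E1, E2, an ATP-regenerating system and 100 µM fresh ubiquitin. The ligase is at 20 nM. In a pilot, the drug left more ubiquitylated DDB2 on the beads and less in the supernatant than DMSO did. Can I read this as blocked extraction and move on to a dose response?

Yes, that is the natural reading. Pretreatment becomes a concern in living cells, where inhibiting p97 or the proteasome before a stimulus can blunt new ubiquitylation, probably because older conjugates have absorbed the free pool. Labs do not all see this, so check it against vehicle if you later move into cells. Your reaction receives a large excess of fresh ubiquitin at the start, and nothing can consume it during the preincubation. Keep your order of addition.

1. Run a DMSO time course and choose a point at which release is still rising steadily.
2. Titrate NMS-873 at constant DMSO, including a reaction without p97 to measure spontaneous release.
3. Blot equivalent portions of beads and supernatant for DDB2, counting the modified forms.
4. Calculate the released fraction as supernatant / (supernatant + beads), and subtract the value without p97.
5. Normalize to DMSO and fit the inhibition curve across independent replicates.

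Conjugates that remain on the beads as release falls are what you should expect from blocked extraction.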